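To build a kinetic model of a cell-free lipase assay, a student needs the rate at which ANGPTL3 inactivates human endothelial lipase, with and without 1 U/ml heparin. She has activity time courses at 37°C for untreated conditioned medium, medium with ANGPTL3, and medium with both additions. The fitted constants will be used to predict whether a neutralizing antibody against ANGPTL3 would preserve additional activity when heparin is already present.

The prediction requires one more curve, for heparin alone. To see why, let active enzyme disappear by two routes, spontaneous loss with constant s and ANGPTL3-dependent loss with constant a. If both are approximately first order,

dA/dt = −(s + a)A, so ln A(t) = ln A(0) − (s + a)t.

Each curve reveals only a sum. Write s′ and a′ for the constants in heparin. Subtracting the untreated constant from that for both additions gives

(s′ + a′) − s = a′ + (s′ − s).

This equals a′ only if heparin leaves stability unchanged. Expect instead a half-life falling from roughly 25 to 15 minutes, making s about 0.028 and s′ about 0.046 per minute. Nearly 0.02 per minute would be credited to ANGPTL3 even if it were fully blocked, and the model would promise a rescue that neutralizing it cannot deliver. Rescaling to initial activity changes only the intercept.

Obtain the constants as follows.

1. Split one chilled preparation into all four conditions, so that harvest carryover is equal. Add heparin before ANGPTL3, because it cannot undo earlier inhibition.
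2. Incubate at 37°C and sample at 0, 5, 10, 20, 30 and 60 minutes.
3. Measure linear, blank-corrected rates at room temperature.
4. Fit ln A against time, discarding values near background. If a plot bends, interpolate the time to half activity and do not assign a single constant.
5. Calculate a = k(ANGPTL3) − k(untreated) and a′ = k(both) − k(heparin), where each k is the negative of the fitted slope.
6. Add heparin to an untreated aliquot immediately before reading to test for assay interference.

Complete neutralization from the start should multiply activity by exp(a′t). If the two heparin curves coincide, a′ is near zero and the antibody should add nothing.

Heparin's destabilizing effect is sparsely documented and unexplained. Use locally fitted constants, and do not carry them over to other doses, cell-bound enzyme or animals.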